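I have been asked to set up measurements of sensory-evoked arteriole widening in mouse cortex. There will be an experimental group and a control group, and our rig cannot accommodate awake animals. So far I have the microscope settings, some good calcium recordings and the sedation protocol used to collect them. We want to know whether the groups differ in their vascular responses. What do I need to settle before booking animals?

I need to settle the drug first. Calcium protocols often include chlorprothixene, which can nearly abolish dilation while wide-field neuronal signals look normal. Those good recordings therefore tell me little about the vessels. If my controls barely dilate, a real group difference could vanish, and a longer stimulus would not recover it.

I will induce briefly and hold both groups at about 1% isoflurane, with no chlorprothixene even as premedication. That should leave dilation intact or larger, though late. I will avoid exceeding roughly 1.5%, where blunting is reported.

Once resting diameter settles, I will record arterioles matched for size and depth, using anaesthetised pilot traces to set the peak window and trial spacing. From trial averages I will calculate 100 × (peak − baseline) / baseline, and also report resting diameter, onset and peak time.

The chlorprothixene evidence is narrow, and other labs' results are mixed, so my pilot must show control dilation well above silent-trial fluctuations. I also cannot call this normal coupling, which would need awake imaging.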